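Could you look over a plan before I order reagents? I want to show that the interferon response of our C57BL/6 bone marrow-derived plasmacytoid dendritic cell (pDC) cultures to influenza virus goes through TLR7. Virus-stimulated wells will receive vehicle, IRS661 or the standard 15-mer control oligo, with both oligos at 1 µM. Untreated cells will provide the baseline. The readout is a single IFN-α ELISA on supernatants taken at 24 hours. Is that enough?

The usual approach is to compare IRS661 with the 15-mer, and its flaw is that the 15-mer is not inert in these cultures. Given alone at 1 µM, it induces strong IL-6 and moderate IFN-α, and it raises the IL-6 response to virus. That matters when you measure IL-6 or treat oligo-only wells as resting cells.

You are measuring only virus-driven IFN-α, which the 15-mer barely changes at 1 µM, and your baseline comes from untreated cells. It is a reasonable control for your question.

Split each marrow culture across your four conditions, keeping the vehicle volume and the timing of oligo addition the same. Give all stimulated wells the same amount of virus. Collect at 24 hours and dilute the supernatants into the range of the standard curve. Repeat with cultures from separate mice, comparing IRS661 with the 15-mer and vehicle within each culture. A clear drop with IRS661 relative to both supports TLR7 dependence.

Order the 15-mer and run the experiment as you have designed it.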